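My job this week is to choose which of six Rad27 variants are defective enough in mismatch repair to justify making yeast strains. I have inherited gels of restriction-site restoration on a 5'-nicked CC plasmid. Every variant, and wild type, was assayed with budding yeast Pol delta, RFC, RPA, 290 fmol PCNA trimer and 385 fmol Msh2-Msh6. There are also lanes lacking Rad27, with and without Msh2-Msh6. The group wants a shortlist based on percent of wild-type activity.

My shortlist depends on what I call zero. The polymerase-only lane reports strand displacement, recognizable by its slow, flap-bearing fragment. Msh2-Msh6 at 1.3 times PCNA should nearly erase that signal through PCNA interaction, independently of mispair binding, and product returns only with working nuclease. Subtracting the polymerase-only yield could therefore make partly active variants look dead, and we would build the wrong strains. I will take B as the yield with Msh2-Msh6 but no Rad27, confirm that it is low, and rank mature product by 100 × (variant − B)/(wild type − B).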